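At the tip of a fly's ovary sit a few cap cells. Use the genetic driver c587 to switch on a fluorescent reporter, and they stay dark. Use it to silence a gene, and they can lose the protein. Activity too faint to light them up is probably enough for silencing.

Now take an Arabidopsis root, engineered to overproduce a membrane lipid. A fluorescent sensor ought to move to the membrane, yet it can stay in the cytosol while the lipid soars. Nobody knows why. Native proteins may outcompete it, or the lipid may turn over too quickly.

These cases share a pattern, whatever their mechanisms. Something real happens, and the further step that would show it doesn't.

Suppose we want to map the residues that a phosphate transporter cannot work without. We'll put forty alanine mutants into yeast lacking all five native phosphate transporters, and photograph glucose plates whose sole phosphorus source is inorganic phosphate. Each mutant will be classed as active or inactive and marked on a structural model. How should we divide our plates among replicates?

Before counting replicates, notice that we're inferring a molecule's activity from a later consequence. When that consequence has requirements of its own, negatives are overcounted, and repetition just reproduces the error. Our blank spot is the dark cap cell, or the unmoved sensor. A weakened mutant probably can't cover all the cell's phosphorus needs, so our model would show too many indispensable residues.

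So spend half your plates on a second condition. This yeast can live on 1 mM glycerol-3-phosphate, and with that support a weak transporter may pull ahead of empty vector. Pregrow with it, wash, and starve for four hours. Spot, say, three transformants per mutant on 0, 0.1, 1 and 10 mM phosphate, with and without the supplement, with empty vector on every plate. Then use three classes: rescue on phosphate alone, phosphate-dependent advantage only with supplement, and no detectable activity in either series.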